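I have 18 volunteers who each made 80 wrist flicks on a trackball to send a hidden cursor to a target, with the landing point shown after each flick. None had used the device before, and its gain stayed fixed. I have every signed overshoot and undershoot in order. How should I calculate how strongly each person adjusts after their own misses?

The opening flicks mostly reflect learning the gain, and their large, same-sign errors would lower your estimate. Find each volunteer's steady state first.

Fit an intercept-only bisquare regression to the last ten errors and record its 95% confidence interval width, 2·t(0.975, n−1)·SE, for n trials. Add one earlier trial and refit, repeating back to the first flick. Keep the window with the narrowest interval, and check that its errors are flat and near zero. Within it, robustly fit e[t+1] − e[t] = b0 + b1·e[t]. Report −b1 as your correction index.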